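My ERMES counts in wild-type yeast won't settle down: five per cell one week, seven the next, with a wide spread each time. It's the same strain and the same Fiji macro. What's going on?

My best bet is that dim puncta are drifting across your macro's detection threshold as image brightness changes. Five and seven are both plausible, and a wide spread between cells is normal. I'd check these in order.

1. Detection may vary with laser power, focus or background. Compare raw spot intensities and noise between weeks. If they differ, standardize acquisition, check a reference slide each session and set the threshold relative to local noise.

2. The cultures may differ, since mitochondrial content rises as glucose runs out. Use the same medium, keep cells in log phase overnight, harvest at OD600 0.4 to 0.6 and image within ten minutes of mounting.

3. You may be sampling differently. Larger cells have more puncta, and short stacks miss some. Cover whole cells in 0.3 µm steps, treat buds consistently and count in 3D, because projections merge neighbours.

The quickest test is to count twenty cells from each week by eye, with filenames hidden. If the gap disappears, blame the macro. If it persists at similar image quality, compare cell sizes and harvest densities.

Should some drift remain, run wild type alongside every experiment and compare within each day, using about 100 cells per culture and at least three independent days as your replicates.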